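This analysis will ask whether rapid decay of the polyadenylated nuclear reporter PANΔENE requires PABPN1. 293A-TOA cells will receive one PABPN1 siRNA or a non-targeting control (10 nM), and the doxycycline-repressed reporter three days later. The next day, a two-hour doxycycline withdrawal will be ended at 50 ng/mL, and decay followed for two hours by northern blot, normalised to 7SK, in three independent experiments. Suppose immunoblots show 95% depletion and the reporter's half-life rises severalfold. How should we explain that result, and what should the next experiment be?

Doxycycline stops reporter transcription, so the subsequent signal loss measures decay of the pulse-labelled pool, while 7SK, a stable, non-polyadenylated RNA, controls for loading. PABPN1 binds nuclear poly(A) tails, stimulates their extension and helps direct transcripts to the exosome. A severalfold longer half-life after 95% depletion will therefore be read as evidence that rapid PANΔENE decay requires PABPN1. An off-target effect is possible with one siRNA, but is much less likely given the modest dose and the close fit to PABPN1's function. Next, we will express siRNA-resistant PABPN1 in depleted cells and repeat the chase alongside an empty-vector control. Restored rapid decay would confirm the assignment.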